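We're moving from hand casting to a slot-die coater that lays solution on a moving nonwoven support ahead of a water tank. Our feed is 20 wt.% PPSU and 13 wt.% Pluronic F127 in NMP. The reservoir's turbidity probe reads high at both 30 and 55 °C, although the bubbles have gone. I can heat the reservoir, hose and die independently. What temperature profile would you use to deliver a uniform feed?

Keep all three at 20–25 °C, and clear the feed in a freezer beforehand. Your blend demixes as temperature rises and is already two-phase at 20 °C. It remains so to around 200 °C, which leaves no useful heater setting, whatever the coating equipment.

First finish dissolving and degassing, cool the batch, and gently stir any layers together. Then take it to about −16 °C in sealed containers. It may set to a gel, which is acceptable. Overnight is an unproven starting point, and large containers need extra time to cool through.

Next, stand the closed containers in the room until their contents reach ambient temperature. Load only transparent, smoothly flowing material, and give anything hazy a longer chill.

Start coating soon afterward, because the feed stays uniform only while demixing lags. If pressure is excessive, slow the pump and web together instead of heating the die. Neither storage life nor stability under pumping is established, so run a small batch first and use your probe and samples from the die to set the allowable run length.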